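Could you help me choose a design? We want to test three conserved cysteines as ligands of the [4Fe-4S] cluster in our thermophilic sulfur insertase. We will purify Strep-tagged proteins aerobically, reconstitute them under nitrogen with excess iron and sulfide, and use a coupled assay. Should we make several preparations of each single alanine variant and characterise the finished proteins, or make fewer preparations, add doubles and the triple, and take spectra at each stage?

Your first design expects one small lesion to produce an all-or-nothing answer at the end of a forgiving procedure. But lesions often leave some function, and later steps can boost it until it looks normal. Yeast that strongly secrete a protein can stain as darkly on colony blots without their inducer as with it, probably because low output accumulates and saturates the detection.

For you, the leftover function is binding by two cysteines, and the boost probably comes from flooding them with iron and sulfide in the absence of oxygen. Each variant would look only mildly impaired, however often you prepared it, and you might reject three real ligands.

Take the second design. In this enzyme, reconstituted singles absorb almost like wild type and keep around two-thirds of its activity, so they cannot serve as negatives. Immediately after purification, with air exposure matched, divide each variant's A410/A280 by the wild type's, expecting a little over half for singles. Repeat after reconstitution and desalting. Assay equal protein amounts, titrating enzyme and time, with enough replicates to see a 30% drop. Confirm that the multiple variants fold, and look for much less activity in the doubles and almost none in the triple.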